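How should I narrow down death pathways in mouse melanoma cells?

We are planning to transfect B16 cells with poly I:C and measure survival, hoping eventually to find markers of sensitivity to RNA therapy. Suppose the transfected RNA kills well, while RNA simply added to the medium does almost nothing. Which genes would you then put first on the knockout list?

Put PKR and TRIF first, singly and together. It is tempting to drop TRIF, the TLR3 adaptor, when naked RNA is harmless. Yet HeLa cells also tolerate external poly I:C, and their death after injection or transfection depends on PKR and partly on TRIF. Active PKR turns a survivable TRIF signal into a fatal one, in part at least by depleting cFLIP, which restrains caspase 8.

That dependence is unproven for your melanoma line, so use the HeLa design as your starting point:

1. Transfect parental cells and all three knockouts, include reagent-only wells, and record survival continuously. A late endpoint can conceal delayed death.
2. Express gyrase B–PKR in the PKR knockout, so that you can activate the kinase without RNA.
3. Give vehicle, 10 nM coumermycin A1, 5 µg/ml external poly I:C, or both stimuli, and watch for 12 hours.
4. Repeat those treatments with the fusion in the double knockout.

Keep TRIF on your marker list if removing it weakens killing while PKR is active.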